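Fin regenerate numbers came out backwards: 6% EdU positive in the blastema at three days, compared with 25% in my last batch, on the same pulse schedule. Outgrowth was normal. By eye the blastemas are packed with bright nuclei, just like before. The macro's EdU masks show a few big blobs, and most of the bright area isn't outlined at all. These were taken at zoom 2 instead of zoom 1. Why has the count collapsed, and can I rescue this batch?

Your macro is almost certainly miscounting, and the batch should be recoverable. At the same frame size, zoom 2 gives each nucleus four times the pixel area, so nuclei and merged clumps can exceed the size limit and get discarded.

1. Inspect the mask before particle analysis. If the bright area is present, the size filter is responsible. If it's missing, check the threshold and background subtraction.
2. Multiply pixel area limits by four and double the filter radii, then use watershed to split touching nuclei. Downsampling copies twofold and running the original macro is a quick check.
3. If nuclei still merge, use StarDist or Cellpose.

Check the total nuclei masks too, and validate against hand counts from both batches before comparing them.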